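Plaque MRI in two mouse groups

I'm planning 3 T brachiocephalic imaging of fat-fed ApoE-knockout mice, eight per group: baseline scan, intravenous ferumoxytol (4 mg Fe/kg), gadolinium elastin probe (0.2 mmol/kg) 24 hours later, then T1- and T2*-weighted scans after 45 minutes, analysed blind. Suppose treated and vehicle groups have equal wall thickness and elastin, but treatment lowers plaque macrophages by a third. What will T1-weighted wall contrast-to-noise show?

I'll start with what sets the wall signal. It rises when water protons recover longitudinal magnetisation faster, and falls when they dephase before the echo. At 45 minutes, gadolinium retained on elastin should dominate the brightening. Iron can affect both processes, though, so I need to ask whether a difference in macrophage iron could pass for a difference in elastin.

Circulating ferumoxytol would matter in humans, where the half-life is about 15 hours. Mice clear this modest dose much faster, with a half-life of roughly an hour to a few hours, so little should remain in blood the next day. Most goes to liver and spleen. The small amount in plaque is largely clustered in macrophage lysosomes, where restricted water access weakens its T1 effect while its T2* effect persists.

Could that darkening hide gadolinium enhancement? As a rough estimate, if iron adds 20 to 50 per second to the wall's R2* and the echo time is 3 ms, it removes about 6 to 14% of the signal. Both groups carry iron, however, and cutting it by a third changes the signal by only about 2 to 5%, with any residual T1 effect working in the opposite direction. That is probably below the scatter between animals for so small a vessel. A substantial difference would need much heavier loading or a long echo time.

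If there were no elastin binding at all, I'd expect only weak nonspecific enhancement, with the iron showing mainly as dark patches on T2*-weighted images. It would not reproduce a strongly enhanced wall.

I therefore expect T1-weighted wall contrast-to-noise to rise clearly from baseline and be about the same in both groups, matching their equal elastin and thickness. With the T1-weighted echo time kept short, the macrophage reduction should appear, if resolved, as less T2*-weighted signal loss in treated mice.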